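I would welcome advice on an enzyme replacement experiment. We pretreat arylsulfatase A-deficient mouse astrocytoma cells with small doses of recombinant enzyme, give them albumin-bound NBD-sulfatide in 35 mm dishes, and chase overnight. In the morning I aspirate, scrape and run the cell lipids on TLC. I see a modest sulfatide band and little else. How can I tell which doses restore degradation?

The medium you aspirate each morning should hold most of your fluorescent product, because cells largely export it. You are also starting with little substrate inside the cells. Cationic FuGENE HD delivers about three to four times as much as albumin, probably by complexing the negatively charged sulfatide as it does DNA.

For each subconfluent dish, take up 5 nmol dried NBD-sulfatide in 1.5 µL methanol, combine with 1.5 µL FuGENE HD, and add to phenol red-free medium. After 6 hours at 37 °C, wash and chase for 18 hours.

Apply that chase medium to a conditioned C18 column, wash with 4 mM HCl, elute with chloroform/methanol (1:1), and dry. Redissolve and run TLC in chloroform/methanol/acetic acid (190:9:1) beside NBD-labeled sulfatide, galactosylceramide and fatty acid. Scan at about 473 nm excitation and 537 nm emission.

Include wild-type cells, which should release products, and untreated deficient cells, which should release almost none. Look for galactosylceramide before calling a dose effective, since free fatty acid alone does not prove arylsulfatase A activity.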